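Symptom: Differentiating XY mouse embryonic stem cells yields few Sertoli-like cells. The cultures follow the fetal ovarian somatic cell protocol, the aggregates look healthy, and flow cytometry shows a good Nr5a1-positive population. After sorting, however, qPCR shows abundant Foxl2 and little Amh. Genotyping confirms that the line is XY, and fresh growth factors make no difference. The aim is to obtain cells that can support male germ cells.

Strong Nr5a1 together with Foxl2 means that gonadal induction succeeded but took the ovarian route. This is the protocol's normal outcome even in XY cells, and the remedy is WNT inhibition from day 4.

1. Induce epiblast-like cells for 42 hours. Afterward, use supplemented Glasgow's medium, preferably with 10% KnockOut Serum Replacement, although 15% works.
2. Aggregate on day 0 with 14 μM CHIR99021, 1 ng/mL BMP4 and 50 ng/mL EGF. Retain CHIR99021, because it drives Nr5a1 induction.
3. Switch on day 2 to 3 μM retinoic acid, 30 ng/mL Sonic hedgehog, 1 μM PD0325901, 1 ng/mL BMP4 and 50 ng/mL EGF.
4. **Switch on day 4 to 20 μM IWR1, 20 ng/mL BMP4 and 2 ng/mL FGF9.** Leave IWR1 out of some wells as a control.
5. Collect around day 8, since day 6 is too early.
6. Sort cells that are Nr5a1-high, Sox9-high and PDGFRα-negative. The Nr5a1-low, PDGFRα-positive cells are interstitial.

If the yield remains poor, check the IWR1 concentration first. The familiar 2 μM is a tenth of the established dose. The minimum is unknown, so any titration should include 20 μM. Raising FGF9 to 100 ng/mL is no substitute. Do not withdraw or block BMP4 because of its pro-ovarian role in embryos. Functional cells develop in its presence, and going without it is untested.

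Control wells should contain almost no cells high in both Nr5a1 and Sox9. Among Nr5a1-positive cells, treatment should increase Amh, Dhh and Hsd17b3 and reduce Foxl2, Fst and Rspo1. Stain for AMH and PAX8, because Pax8-positive supporting-like cells also express Sox9.

Evidence of function is thin, so test your own line. Inject sorted cells into neonatal seminiferous tubules, selectively ablate the host Sertoli cells, and culture for five to seven weeks. Look for spermatids in donor-lined tubules, but do not expect mature sperm.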